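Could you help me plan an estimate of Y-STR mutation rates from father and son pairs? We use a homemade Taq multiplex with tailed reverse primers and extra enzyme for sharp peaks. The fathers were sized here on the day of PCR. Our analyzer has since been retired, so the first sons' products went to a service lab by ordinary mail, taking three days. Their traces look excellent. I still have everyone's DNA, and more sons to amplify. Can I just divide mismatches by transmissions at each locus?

That calculation will work once you know that the sons' products kept their length in the mail. Taq remains active after PCR and can put a second untemplated base on the normal A-tailed fragment, N. At room temperature, N+1 can take over a susceptible locus within a few days. The trace still looks excellent, but the son appears to carry a mutation.

1. Above all, quench future reactions the moment cycling finishes. For mailing, add EDTA to about 3 mM. It has to bind up the magnesium, so 1 mM will not do. Three volumes of formamide or continuous freezing at −20°C also works. Verify any hold much beyond a week.

2. Borrow time on a nearby analyzer and size some new reactions immediately, with a ladder, as references.

3. Split those reactions into quenched and untreated portions and mail them together. For each locus, use peak heights to compute the converted fraction, H(N+1)/[H(N) + H(N+1)]. If it climbs only in untreated portions, ongoing polymerase activity is the likely cause. Compare positions with the references too, since total conversion leaves no doublet. This check matters because the evidence covers few assays, and yours may be unaffected.

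4. If you see conversion, cut the enzyme and final extension to the least that removes the untailed N−1 peak. Your extra Taq may be making things worse.

5. Examine the 5′ ends of the unlabeled primers at affected loci. The terminal base favors addition in the order G ≥ A > C > T, though that is only a partial guide. Try versions without the tails, and adjust your bins accordingly.

6. Reamplify the sons already mailed, and quench those products. Heating the old material in formamide will not take a base off.

Then divide confirmed mutations by transmissions per locus, and give exact binomial confidence intervals.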